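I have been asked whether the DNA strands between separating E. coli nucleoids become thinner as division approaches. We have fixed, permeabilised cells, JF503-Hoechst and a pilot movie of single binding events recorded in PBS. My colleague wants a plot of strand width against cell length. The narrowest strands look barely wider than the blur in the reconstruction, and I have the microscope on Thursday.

Most people would record longer in PBS, but extra frames won't sharpen each localisation, and that error inflates my widths. I'll use fresh 100 mM Tris, 100 mM cysteamine and 10 mM NaCl, adjusted to pH 8.0 after mixing. I don't need switching, but this recipe should shrink the error by about a third, equivalent to roughly twice the photons. Binding times should stay similar despite the thiol. Before measuring strands, I'll compare photons per frame, unmerged nearest-neighbour precision and event durations in both buffers, using identical cells and settings.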